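A mouse geneticist would naturally assume that anything labelled by Cdh5-CreERT2, a genetic tool for marking vessel lining, comes from a blood vessel. In the placenta it also marks trophoblast, the tissue bordering maternal blood, probably because that tissue expresses Cdh5 too. Fetal vasculature is then overestimated.

A food microbiologist may likewise read the PCR pattern called IIb as meaning Listeria lineage I. Some lineage III strains carry the same marker gene, and that lineage can be common in fruit packinghouses. Repeating the PCR only repeats the wrong assignment.

Both workers detect their marker correctly, but in a setting where it has more than one owner.

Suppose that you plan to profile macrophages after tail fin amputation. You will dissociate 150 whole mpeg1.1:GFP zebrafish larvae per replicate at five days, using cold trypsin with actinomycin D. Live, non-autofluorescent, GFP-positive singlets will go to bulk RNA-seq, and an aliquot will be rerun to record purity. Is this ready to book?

Here too a single label supplies the cell's name, and searching a whole animal gives every other bearer of that label a way in. Even at five days, the sort includes metaphocytes, dendritic-like cells, NK-like cells and neutrophils, all transcribing mpeg1.1 themselves. They are your trophoblast, and their genes will be reported as macrophage genes. Rerunning the aliquot, like repeating the PCR, gives false reassurance. Neither GFP nor autofluorescence gating establishes identity, so obtain separate evidence first.

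1. Cross in a red mfap4 reporter and, if possible, a neutrophil reporter in a third colour.
2. Set gates with nontransgenic, single-colour and fluorescence-minus-one controls. Exclude neutrophils and collect red and green double-positives.
3. Compare double-positive, GFP-only and total GFP cells by qPCR for epcam (metaphocytes), flt3 (dendritic-like), eomesa (NK-like) and mpx (neutrophils). These should fall in double-positives.
4. Count remaining contaminants by in situ hybridization, and check the GFP-only fraction for lost macrophages.
5. If the pairing validates, fix the gates for all replicates. Otherwise, use single-cell sequencing.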